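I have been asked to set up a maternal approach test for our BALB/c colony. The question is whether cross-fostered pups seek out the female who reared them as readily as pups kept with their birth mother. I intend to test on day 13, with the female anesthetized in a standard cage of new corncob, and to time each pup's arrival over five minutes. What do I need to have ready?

My timings will say little about attraction unless the pups are willing to move. People who run this test in 13-day-old C57BL/6J mice find that most freeze on wholly clean bedding. I cannot assume that BALB/c pups do the same, but two motionless groups would look alike whatever fostering had done, so I need to check.

I will save soiled bedding from several unfostered litters. Within one session, I will randomize littermates to plain corncob or to 100 cc of corncob blended with 30 cc from their own cage. Each pup gets five minutes alone with the anesthetized mother, with a cleaned, dried cage and a new floor every time. The mother and waiting pups must stay warm. I will record stillness and arrival as separate outcomes.

About nine in ten normally reared C57BL/6J pups approach on that blend, though its edge over clean bedding is a matter of bench experience. If mine freeze on both floors, I will rethink the bedding before extending the time. Otherwise, I will use the blend if it cuts freezing and leave it out if both floors give good approach.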